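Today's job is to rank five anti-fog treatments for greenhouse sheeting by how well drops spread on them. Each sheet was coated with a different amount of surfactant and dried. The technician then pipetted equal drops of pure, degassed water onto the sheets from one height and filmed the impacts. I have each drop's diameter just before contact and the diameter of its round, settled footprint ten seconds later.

These numbers come from plain water falling onto a coating, so each drop meets surfactant only after its initial diameter has been recorded. Had the surfactant been in the pipette, I'd worry about bubbles inflating that diameter, and I'd compare areas at equal liquid volume. With the same degassed water throughout, the treatment cannot affect the denominator.

I'll therefore use the ordinary spreading factor, dividing each footprint diameter by its imaged pre-impact diameter. Then I'll average by treatment, add confidence intervals and rank from highest to lowest.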